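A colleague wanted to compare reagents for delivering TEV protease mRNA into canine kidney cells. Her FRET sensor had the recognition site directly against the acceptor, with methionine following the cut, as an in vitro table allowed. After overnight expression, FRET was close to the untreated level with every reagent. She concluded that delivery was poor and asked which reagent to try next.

The sensor could explain this result. Sites beside folded domains can stay mostly uncut overnight, and methionine after the cut can then nearly eliminate cleavage despite working in vitro. Restore glycine and follow it with a charged spacer of roughly ten residues, which can permit almost complete cutting while preserving the acceptor. Confirm this in your cells by giving both sensors the same subsaturating dose of protease plasmid. Resume comparing reagents once corrected FRET falls nearly to zero and the calibrated donor-to-acceptor ratio stays near one.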